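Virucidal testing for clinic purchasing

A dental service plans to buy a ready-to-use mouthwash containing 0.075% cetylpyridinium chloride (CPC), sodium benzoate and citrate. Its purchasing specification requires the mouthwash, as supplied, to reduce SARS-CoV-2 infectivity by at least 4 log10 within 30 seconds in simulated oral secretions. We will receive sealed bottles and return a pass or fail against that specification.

Benzoate lowers CPC's activity against SARS-CoV-2 in vitro, which makes a preserved rinse misleading when someone uses it to judge CPC itself. This specification concerns the mouthwash as supplied. Any suppression is part of the performance being purchased, so the ordinary finished-product test is correct, and separate ingredient solutions would not change the verdict.

1. Record the lot and expiry date, and sample from a sealed bottle. The result must be traceable to what the clinic would receive.

2. Use the liquid without altering its pH or composition. An adjusted sample would no longer represent the goods.

3. In the approved containment laboratory, run replicate suspension tests with simulated oral secretions. Include a matched control with water replacing the mouthwash, so that handling losses are not credited to the product.

4. Neutralize at 30 seconds by the validated procedure. Any killing after that point would inflate the score.

5. Run the usual neutralization and cytotoxicity controls. They show that activity stopped on time and that residual rinse does not damage the indicator cells.

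6. Titrate the surviving virus, and confirm that the control titer lies at least 4 log10 above the detection limit. A narrower range cannot demonstrate a pass.

7. Calculate the reduction as the control's log10 titer minus the sample's log10 titer. When nothing is detected, report a lower bound, because the exact reduction is beyond the assay's range.

8. Put the product name and lot on the result. The figure describes this formulation, and a low value would not show that CPC is a poor antiseptic.

9. With valid controls, issue a pass for a reduction of 4 log10 or more and a fail for anything less.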